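# An albumin-sized peak does not prove albumin binding

When you work out which plasma proteins carry a lipid-conjugated oligonucleotide, other carriers can look like albumin. In normal human and mouse plasma, a labeled palmitate-conjugated phosphorothioate 16-mer elutes mainly at 60–80 kDa by size exclusion. It can remain mainly there in albumin-knockout mouse plasma. Assigning the peak to albumin, and predicting a move to lipoproteins without it, would then get the main carrier's size wrong.

One possible explanation for the knockout peak is scarcer but tighter albumin-sized proteins that bind the oligonucleotide itself. Histidine-rich glycoprotein (HRG) is a candidate: human HRG binds with low-nanomolar affinity, with or without palmitate. Abundant, weaker binders such as transferrin could be responsible instead. Knockout plasma also has about twice as much of nearly every other protein, so its behavior may reflect more than albumin's absence.

To shortlist carriers, measure Kd with and without the lipid for albumin, lipoproteins, HRG and transferrin. Use fluorescence polarization with 2 nM labeled probe in 1× DPBS, after at least 30 minutes at 25°C. Rank carriers by binding-site concentration divided by Kd, then recalculate without albumin, allowing for changes in the other proteins.

This ranking is a rough guide for trace concentrations, so measure the distribution in whole plasma too. The conjugate binds isolated human lipoproteins tightly, yet gives very little lipoprotein-sized signal in normal plasma. Competition from other proteins is a possible reason, but complexes may also dissociate on the column. Run the conjugate with isolated lipoproteins, with and without those proteins, on the same column. Losing the lipoprotein signal in both runs suggests dissociation, while losing it only with the proteins suggests competition.

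Run the conjugate in normal and albumin-free plasma side by side, with free-probe and unconjugated controls, and confirm that albumin is completely gone. A persisting 60–80 kDa peak, distinct from free probe, means other carriers can produce it, though albumin may still carry the conjugate in normal plasma. A shift to lipoproteins or free probe points to albumin as the main carrier if adding albumin back reverses it.

Don't assume that the knockout behavior carries over to acute albumin depletion, low-albumin or lipoprotein-rich human plasma, therapeutic concentrations, or other lipids, sequences or backbones.

Assigning binding to albumin is still right when it is the only protein present. Elution position is also enough if you only need to know whether recovered complexes are albumin-sized or lipoprotein-sized. If your conclusion depends on the carrier's identity, report a "60–80 kDa complex" until selective depletion and add-back identify the protein.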